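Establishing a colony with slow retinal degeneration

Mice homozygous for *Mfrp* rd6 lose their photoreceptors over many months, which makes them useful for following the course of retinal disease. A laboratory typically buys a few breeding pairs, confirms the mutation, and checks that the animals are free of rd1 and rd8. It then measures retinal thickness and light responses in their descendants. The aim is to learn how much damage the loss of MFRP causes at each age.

Before pairing any founders, genotype them for *Pde6b* rd10 as well. This recessive allele can be present in commercial rd6 stock. It lies in exon 13, so the rd1 assay, which targets exon 7, reports carriers as wild-type. Carriers look like ordinary rd6 mice, but about a quarter of the offspring of two carriers are homozygous and lose the outer nuclear layer by six weeks. Including them greatly exaggerates the effect of MFRP loss.

Amplify exon 13 separately and Sanger sequence c.1678C>T. On the coding strand, C alone means wild-type, overlapping C and T peaks mean a carrier, and T alone means a homozygote. Breed only rd6 homozygotes that are wild-type for rd1, rd8 and rd10. Archive their DNA and test every later import.

Because a panel finds only what it targets, examine the first litters by optical coherence tomography (OCT) at four and six weeks, and keep watching later generations. Severe thinning or detachment in a subset suggests a second mutation. The evidence comes from one colony, so the prevalence of rd10 is unknown, but checking costs only one amplicon per founder.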